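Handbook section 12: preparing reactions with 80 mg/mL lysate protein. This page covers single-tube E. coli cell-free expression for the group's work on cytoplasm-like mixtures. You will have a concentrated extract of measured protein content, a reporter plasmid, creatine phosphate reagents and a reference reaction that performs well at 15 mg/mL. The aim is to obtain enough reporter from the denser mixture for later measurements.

Concentrated extract needs more nucleoside triphosphates (NTPs), so the reference recipe can lose most of its yield here.

1. Add NTPs separately so you can vary them. For 1×, use 1 mM each ATP and GTP and 0.67 mM each CTP and UTP.
2. Test 1×, 2× and 3× at both extract concentrations, because levels that rescue dense reactions can inhibit dilute ones.
3. Retune magnesium at the best level, because NTPs bind it.
4. Repeat on another day, because optima may vary between preparations. Expect recovery toward the reference yield.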